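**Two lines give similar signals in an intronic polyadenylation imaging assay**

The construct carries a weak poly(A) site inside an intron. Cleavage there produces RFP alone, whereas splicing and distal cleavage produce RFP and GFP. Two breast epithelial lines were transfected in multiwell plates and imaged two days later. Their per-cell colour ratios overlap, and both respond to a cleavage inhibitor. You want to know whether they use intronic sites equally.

**Possible cause.** Transient delivery can hide differences between lines, with intronic as well as tandem reporters. An inhibitor response shows that the construct senses cleavage, but does not show that it reflects each line's chromosomal genes.

**Remedy.** Move the reporter into the genome before adjusting the imaging. Do not count on reduced plasmid dose or matched brightness to do the same job.

1. Retain the weak intronic site and use a strong distal site, so that GFP remains detectable. Prepare a control without the intronic poly(A) site.
2. Put each construct behind a doxycycline-inducible promoter between piggyBac repeats. Provide rtTA and a selectable marker.
3. Deliver each with transposase in three independent transfections per line. Keep the pools polyclonal to average out insertion effects.
4. Passage under selection for around two weeks. Maintain an unselected culture that received no transposase, and proceed when inducing it produces no fluorescence. This indicates that free plasmid has cleared.
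5. Find when the ratio settles with a 24–72 hour pilot. Then induce both lines together and image with identical settings, usually at 48 hours.
6. Subtract image background and find the median log2(RFP/GFP) of RFP-positive cells in each pool. Subtract the corresponding line's control value to allow for translation differences. Larger values mean more intronic cleavage. Count pools as replicates, rather than cells or fields.

**Verification.** Check that the direction matches endogenous intronic-site usage by 3′-end sequencing or RT-qPCR across several genes. You can also titrate JTE-607 from 0.1 to 10 µM, expecting a sharper drop in the line with more active processing.

**Limits.** Few lines and reporters have been examined, and the mechanism is unknown. Integration may reveal a difference, but your lines could also be truly alike, which the endogenous measurements will help establish.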